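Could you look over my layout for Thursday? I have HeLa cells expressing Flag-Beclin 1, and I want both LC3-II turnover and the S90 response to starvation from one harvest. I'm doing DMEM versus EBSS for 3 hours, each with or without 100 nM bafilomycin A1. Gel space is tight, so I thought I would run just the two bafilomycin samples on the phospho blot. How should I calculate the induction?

Put the two drug-free samples on the phospho blot, and calculate induction from them. Normalize phospho-S90 to total Beclin 1, then divide the EBSS value by the DMEM value.

Your bafilomycin dose can trigger S90 phosphorylation even in DMEM, so the pair you chose could hide much of the starvation response. N-acetylcysteine blocks this rise, which suggests that reactive oxygen species are responsible, though support for that is limited. If you can spare a third lane, load DMEM with bafilomycin to measure the drug's contribution. Keep all four samples for LC3-II.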